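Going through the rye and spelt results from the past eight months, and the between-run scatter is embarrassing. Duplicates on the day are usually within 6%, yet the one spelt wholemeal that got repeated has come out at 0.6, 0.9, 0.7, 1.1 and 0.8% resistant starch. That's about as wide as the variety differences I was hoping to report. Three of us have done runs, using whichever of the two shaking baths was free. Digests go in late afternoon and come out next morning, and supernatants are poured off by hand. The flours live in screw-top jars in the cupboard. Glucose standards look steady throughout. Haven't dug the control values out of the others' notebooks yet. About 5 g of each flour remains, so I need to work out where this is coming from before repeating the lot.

The likeliest source is the overnight digestion, since good duplicates point to something shared by a whole run. Late afternoon to next morning could mean 15 to 18 hours, and the baths may differ in temperature and shaking. Settle on one bath, a timed 16 hours, a measured 37 °C and horizontal tubes at 200 strokes per minute, with fresh enzyme.

Pouring comes next. A 100 mg portion holds only about 1 mg of resistant starch, so losing a little pellet reads low, while leftover glucose reads high. Pipette off the supernatants and do both 50% ethanol washes. Storage is less likely, as your values show no steady drift, but mix the flours, check moisture and freeze them sealed.

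You may also have used several pancreatic amylase lots. A change of lot can shift wheat wholemeal results, even twofold, while kit controls stay steady. Whether spelt and rye behave likewise is uncertain.

Get those notebooks first, and list spelt and control values against operator, bath, hours and amylase lot. Controls that track the spelt implicate digestion, although a steady high-resistance control won't clear it.

Then, using a shop-bought spelt wholemeal, have all three people run duplicates in both baths for 16 hours with one enzyme batch. Add pairs for 14 hours, 18 hours, pipetting and any other amylase lot you still have. That separates bath, timing, handling and lot without touching your samples.

Once three runs agree within about 0.1 percentage points, assay every variety in duplicate on three days with one amylase lot, using 0.6 g each, and fit run as a block. Confirm any fold difference with a second lot before quoting it, as flours can shift unequally. If scatter persists, report only differences that exceed it.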